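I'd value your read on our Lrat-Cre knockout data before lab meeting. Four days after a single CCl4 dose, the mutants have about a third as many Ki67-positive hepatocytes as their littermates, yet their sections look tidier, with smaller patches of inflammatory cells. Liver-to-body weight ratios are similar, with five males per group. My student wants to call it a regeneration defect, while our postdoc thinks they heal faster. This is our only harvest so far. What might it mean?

My best guess is that the mutants were injured less to begin with. Less necrosis would leave smaller inflammatory patches and fewer hepatocytes to replace, explaining both findings at once. There is a plausible mechanism, too, because stellate cells help maintain pericentral Wnt signaling through R-spondin 3, and with it the Cyp2e1 that activates CCl4.

Your postdoc's idea is next. Proliferation usually peaks around 48 to 72 hours, so mutants that finished early would look like this on day 4. A pure regeneration defect seems less likely, since I'd expect lingering necrosis. However, stellate cells also help recruit macrophages, so a weak inflammatory response could look tidy while leaving dead tissue uncleared. Similar liver-to-body weight ratios don't separate these possibilities, as the ratio is insensitive in this model.

Before lab meeting, have someone score residual necrosis blind, separately from the infiltrate, and confirm that the Ki67 counts are hepatocytes, ideally with HNF4α. Stain Cyp2e1 and glutamine synthetase in untreated mutants and littermates if you have tissue, because injury distorts zonation in the day 4 samples. A smaller Cyp2e1 zone would favor reduced injury, even with normal glutamine synthetase, which stellate cell mutants can retain. Its width won't reliably tell you how much injury occurred, so measure that directly.

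For the next experiment, I'd harvest five or six per genotype at 48 hours, with a 24-hour ALT bleed and an EdU pulse two hours before collection. Add a 72-hour group if you can. Lower ALT and less necrosis would mean protection. Equal injury with earlier proliferation and quicker clearance would support your postdoc, while equal injury with persistently low proliferation would support your student. If injury does differ, partial hepatectomy tests regeneration without depending on toxin metabolism. With an inducible stellate cell driver, you could instead delete after CCl4, so zonation is normal at dosing, and confirm similar day 2 ALT. Include Cre-positive controls without the floxed alleles if your littermates are all Cre-negative.

For now, I'd present it as "fewer proliferating hepatocytes and smaller inflammatory foci at day 4, with initial injury not yet measured," and show each mouse as its own point.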